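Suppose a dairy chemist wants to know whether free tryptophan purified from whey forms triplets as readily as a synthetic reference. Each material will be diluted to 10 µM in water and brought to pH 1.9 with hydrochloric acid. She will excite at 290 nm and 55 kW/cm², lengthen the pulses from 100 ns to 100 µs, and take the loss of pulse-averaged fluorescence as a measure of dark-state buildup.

**1. Will the loss of fluorescence faithfully track the triplets?**

She cannot assume so. Both materials will show a quick drop, over by 200–300 ns, followed by a gain from 0.5 to 10 µs. The gain coincides with triplet relaxation and could cover it up. The favored explanation is that excited tryptophan sheds a proton and becomes brighter, though a shift among rotamers may contribute.

**2. What if she had to keep buffer below 1 mM?**

She would start with a model containing cation and zwitterion, each in ground and excited states, with lifetimes fixed at 1 and 3 ns respectively. She would omit the quick drop and look for a fit that follows the gain without patterned residuals. However, the triplet rates must be fixed from independent measurements, and those are what she wants to learn.

**3. How should she prepare these samples?**

The gain shrinks as HEPES is added and becomes negligible at 40 mM. Nothing here forbids buffer, so she should make both solutions in 40 mM HEPES, adjust them to pH 1.9, and compare those curves.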